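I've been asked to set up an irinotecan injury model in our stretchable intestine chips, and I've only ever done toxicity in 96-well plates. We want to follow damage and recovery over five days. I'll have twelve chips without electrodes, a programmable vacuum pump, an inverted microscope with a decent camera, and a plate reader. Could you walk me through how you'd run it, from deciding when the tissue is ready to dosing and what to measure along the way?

I'd dose SN-38, irinotecan's active metabolite, because activation on chips is unreliable.

1. Pilot 1 to 1,000 nM in plates, and check drug loss through a cell-free chip.
2. Run 30 µL/h with 10% stretch at 0.15 Hz. Dose once villus-like folds appear and permeability is low and stable twice running, usually days 7 to 10.
3. Assign four chips each to matched DMSO, low and high doses (roughly plate IC20 and IC70).
4. Dose basally for 24 hours, wash out, and follow four more days.
5. From baseline, image fixed positions daily and measure fluorescent 4 kDa dextran permeability and apical effluent LDH. Assay LDH fresh, since freezing reduces activity.
6. Optionally, film recoil after releasing a held stretch and fit its time constant. Mature epithelium can slow recoil, so damage may shorten it. This varies between setups, so first check that a spare chip recoils faster after trypsinising.
7. Finally, stain for ZO-1, Ki-67 and cleaved caspase-3.

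Damage often peaks after washout. If nothing changes, try 48 hours' exposure.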